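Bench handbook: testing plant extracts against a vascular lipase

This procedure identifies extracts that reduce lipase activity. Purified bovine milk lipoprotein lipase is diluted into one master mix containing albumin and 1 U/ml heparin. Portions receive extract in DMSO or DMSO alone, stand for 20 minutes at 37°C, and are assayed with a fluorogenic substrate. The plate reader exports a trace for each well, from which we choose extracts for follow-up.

Use the standard comparison with the solvent control. Faster inactivation by heparin is a concern when soluble endothelial lipase is incubated warm, and it can pass for inhibition if the control lacks heparin. The enzyme here is lipoprotein lipase, which heparin stabilizes, and all wells share one mix. No additional heparin decay series is needed.

1. Keep heparin in the master mix, because it helps preserve this enzyme during handling.
2. Give all wells the same DMSO concentration and incubation time, so that solvent effects and routine losses are shared with the control.
3. Prepare an enzyme-free blank for each extract, because plant compounds often fluoresce.
4. Take the early linear slope and subtract the corresponding blank, since substrate depletion can flatten later readings.
5. Calculate inhibition as 1 − (extract rate / DMSO rate). This expresses the loss relative to enzyme that was otherwise treated identically.
6. Retest promising extracts across a dilution series and against the fluorescent product alone, to establish potency and exclude quenching.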